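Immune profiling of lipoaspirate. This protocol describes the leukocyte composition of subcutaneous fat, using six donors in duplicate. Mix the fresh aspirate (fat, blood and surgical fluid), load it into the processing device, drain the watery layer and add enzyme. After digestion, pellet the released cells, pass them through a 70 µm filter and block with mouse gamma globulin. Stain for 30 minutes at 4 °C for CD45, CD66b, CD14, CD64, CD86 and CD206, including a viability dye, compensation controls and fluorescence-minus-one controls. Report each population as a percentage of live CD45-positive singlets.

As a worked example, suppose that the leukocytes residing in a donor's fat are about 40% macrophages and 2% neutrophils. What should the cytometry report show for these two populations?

The cytometer will count every leukocyte that reaches the pellet, whether it came from fat or from blood shed during harvest. Draining the watery layer removes much of that blood, but some remains between the fat fragments and in small clots, and your protocol has no rinse before digestion.

It takes very little to matter. Blood contains roughly six million leukocytes per mL, about 60% of them neutrophils, while digested fat might yield roughly one to a few hundred thousand leukocytes per mL. Retaining just 20 to 50 µL of blood per mL of fat could therefore match the resident population, which is quite plausible for unrinsed aspirate. These cells are live CD45-positive singlets, so your staining controls won't flag them. Red cell lysis wouldn't remove them either.

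With equal contributions from fat and blood, macrophages would fall from 40% to 20%, because blood adds essentially none, and neutrophils would rise from 2% to 31%. Blood monocytes could also blur a macrophage gate based on CD14 and CD64 alone.

I would expect the report to show far more than 2% neutrophils and well under 40% macrophages, roughly 30% and 20% as an illustration, varying with how bloody each harvest was. To approach the resident composition, rinse the fat repeatedly with buffered saline until the washings are clear before adding enzyme. Use CD206 to help separate macrophages from monocytes, and compare rinsed and unrinsed portions of one aspirate to size the carryover.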